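When do two samples with the same label contain different things? In marrow cultured with the growth factor FLT3L, the accepted markers for type 2 dendritic cells also select precursors. Because these stimulate T cells poorly, the sorted population makes dendritic cells appear feebler, cell for cell, than they are.

In spinal cord, the antibody CC1 normally identifies oligodendrocytes, which insulate nerves. Soon after injury it can, for unexplained reasons, stain grey matter neurons as well, so neuronal proteins seem to appear in oligodendrocytes. In both examples, the circumstances change a category's membership while its name stays put.

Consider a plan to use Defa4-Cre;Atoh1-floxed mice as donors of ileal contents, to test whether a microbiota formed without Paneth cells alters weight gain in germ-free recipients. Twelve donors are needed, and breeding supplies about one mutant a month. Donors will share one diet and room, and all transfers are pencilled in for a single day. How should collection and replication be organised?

Waiting for twelve donors means applying one label to animals nearly a year apart in age. The driver corresponds to the markers, and ageing to culture or injury. If older donors lack further cell types, pooling would attribute the microbial effects of those losses to Paneth cells, and more recipients would only sharpen the wrong estimate.

Older mice of this cross do lose goblet and enteroendocrine cells from the small intestine, while colonic lineages persist. Onset is uncertain, as the evidence is qualitative and confined to TNF-overexpressing animals. Therefore replace the single day with staggered blocks, taking each donor and a control littermate at 6–10 weeks. Treat the donor as the replicate. Validate each at collection with ileal lysozyme, MUC2 and chromogranin A counts, and analyse any with wider losses separately.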